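This guidance is for measuring and comparing the relaxivities of peptide–gadolinium probes. The usual fit of 1/T1 against concentration assumes that r1 is constant. For a 15-residue tropoelastin-binding peptide carrying one Gd-DOTA monoamide, in neutral buffered saline at 20 MHz and 298 K, r1 instead roughly doubles between 20 µM and 2 mM. A single slope hides this rise and overstates the dilute value, by up to about twofold over that range.

Comparisons shift too. The same sequence carrying four chelates has a steady r1 per Gd, above that of the dilute single-chelate probe but below that of the concentrated one. The ranking per Gd therefore reverses with concentration, and the four-chelate probe's advantage per molecule roughly halves.

The single-chelate peptide probably self-associates as its concentration rises. Larger assemblies tumble more slowly, and slower tumbling raises r1 at this field.

To check a probe, measure T1 in triplicate at about 0.02, 0.2 and 2 mM Gd from a stock assayed for Gd, alongside replicate buffer blanks and a matching series of plain Gd-DOTA. Calculate r1(c) = [1/T1(c) − 1/T1(buffer)]/c for each sample, with T1 in seconds and c in mM Gd. A rise in the probe alone points to a real concentration dependence, whereas drift in both series points to the blank or the dilutions.

Take most care with the dilute samples. At 0.02 mM the probe adds little to the buffer's rate, so 1% errors in the rates become roughly 5% in r1, and a biased blank creates a false trend.

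If r1 rises, the first thing to try is reporting the whole curve, with a concentration attached to every quoted value. This works whatever the cause. To compare probes per molecule, multiply r1 by the number of Gd ions each carries, and use values measured as near as practical to the intended working concentration. Before attributing the rise to aggregation, test for free Gd and look for assemblies by diffusion NMR or light scattering.

The twofold size applies to this single-chelate peptide under the conditions above, and related peptides can also vary with concentration. The check is cheap, so run it for other sequences and multimers too. For body temperature, clinical fields, serum or target-bound probe, measure under those conditions before committing to a redesign or an animal study.

By default, check each new peptide probe across two decades of concentration. Use the ordinary single slope when r1 is constant within error, and otherwise report r1 by concentration.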